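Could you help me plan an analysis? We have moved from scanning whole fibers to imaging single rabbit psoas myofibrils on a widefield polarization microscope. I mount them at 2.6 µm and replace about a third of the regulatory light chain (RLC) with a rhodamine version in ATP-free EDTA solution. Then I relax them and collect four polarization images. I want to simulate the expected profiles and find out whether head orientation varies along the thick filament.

Build your simulation with the most label in the P-zone, nearest the filament center. You exchanged in rigor, where incorporation favors sites outside overlap. Strained heads might seem likelier to release RLC, but access through the crowded lattice appears to matter more, and changing microscopes does not alter that.

1. Locate the start of overlap during exchange as half the sarcomere length minus the thin-filament length. Yours is 1.3 − 1.1 = 0.2 µm from the M-line, which exposes much of the P-zone.
2. Measure the new point spread function (PSF) with beads. Blur may merge both P-zones into one bright band.
3. Fit total intensity with PSF-convolved densities, ρ, for the P-, C- and D-zones, starting with 10% nonspecific binding.
4. Calculate the order parameter P2 from your four images, then fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution. Base structural claims on these zonal P2 values.

Labs disagree about this bias, so check its size in your myofibrils against a blurred, uniformly labeled model.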